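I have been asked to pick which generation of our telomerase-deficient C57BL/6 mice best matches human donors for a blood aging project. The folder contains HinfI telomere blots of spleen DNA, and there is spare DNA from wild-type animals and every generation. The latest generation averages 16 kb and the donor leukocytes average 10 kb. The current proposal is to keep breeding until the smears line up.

Before ordering more crosses, I need to ask what is in those fragments. HinfI cuts sparsely in mouse subtelomeres, leaving about 10–15 kb attached, whereas human ends retain a few kilobases. Subtracting a provisional 10 kb puts our mice near 6 kb of repeats, so they may already be in the donors' range. Lining up the smears would mean aiming for almost no repeats.

I can get our own offset from the spare DNA. I'll digest it, quantify by fluorometry, and load all generations equally on one pulsed-field gel, repeating the short ones on constant-field 0.7% agarose to retain small fragments. After denaturing, probing and subtracting background, I'll calculate each lane's summed signal, I = ΣODᵢ, and mean, M = I/Σ(ODᵢ/Lᵢ), where Lᵢ is fragment length. Signal tracks repeats, so extrapolating M against I to zero gives the subtelomeric share.

If both gels give straight lines with similar intercepts, I'll subtract that value, carry its uncertainty through, and choose against separately corrected donor lengths. Any generation close to the intercept will need nanopore sequencing.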